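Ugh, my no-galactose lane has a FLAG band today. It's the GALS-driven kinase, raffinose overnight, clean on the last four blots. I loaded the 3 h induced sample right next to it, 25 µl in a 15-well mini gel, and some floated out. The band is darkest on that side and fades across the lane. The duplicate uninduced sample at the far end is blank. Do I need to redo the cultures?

No, keep the cultures. This is almost certainly spillover from the induced well. You saw sample float out, the band is strongest on that side, and the duplicate at the far end is blank. Real promoter leakage would give an even band across the lane and would show up in both uninduced samples.

If you need a clean figure, just rerun the same lysates. Many 15-well mini gels hold only about 15 µl per well, so load 10 to 12 µl, or use a 10-well gel if you need the full 25 µl. Load the uninduced sample first and leave a lane of 1x sample buffer or ladder between it and the induced one. Rinse the wells beforehand, dispense slowly with a gel-loading tip, and stop before pushing out the last bubble of air.

Overfilling probably explains the escape, but if the sample actually drifted upward instead of sinking, check that it has about 10% glycerol in the final mix. Leftover ethanol or acetone from washing a TCA pellet also makes samples float, and a few minutes warming with the cap open usually fixes that.

For today's blot, the far lane is a valid negative control provided Ponceau or your loading control shows that it contains a comparable amount of protein and transferred properly. Avoid quantifying the induced lane, since you lost some of that sample.

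I would only look further if the rerun shows an even band in a well-separated uninduced lane. In that case, try the duplicate or a spare pellet to exclude carryover into the tube, and regrow in fresh raffinose medium only if that is positive too.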